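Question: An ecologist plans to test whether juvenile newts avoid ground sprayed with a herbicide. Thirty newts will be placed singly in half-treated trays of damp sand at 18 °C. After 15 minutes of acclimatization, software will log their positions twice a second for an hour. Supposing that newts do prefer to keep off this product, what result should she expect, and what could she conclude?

Model answer: The design gives a response of unknown speed one brief chance to appear. Until enough time has passed, a subject that reacts slowly is indistinguishable from one that never will. Some cancer cell lines, for example, look resistant to an inhibitor of the enzyme MTAP at six days, when a faster line has already responded, but are highly sensitive at twelve.

Here the hour is the six-day assay, and the slow lines are newts that freeze or wander before settling. Mean occupancy may therefore lie near 50%, inviting the false conclusion that newts readily stay on sprayed ground. For newts this is a suspicion, but juvenile toads can split their first hour about evenly and then spend a quarter or less of the whole day on the treated side.

A null would show only that no avoidance was detected in that hour, and its confidence interval would not bound later avoidance. To settle the matter, she should record for about 24 hours with infrared at night, scoring every 15 minutes, since duration counts for much more than frequency. She should then compare first-hour with full-day occupancy, and continue if the cumulative value is still moving.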